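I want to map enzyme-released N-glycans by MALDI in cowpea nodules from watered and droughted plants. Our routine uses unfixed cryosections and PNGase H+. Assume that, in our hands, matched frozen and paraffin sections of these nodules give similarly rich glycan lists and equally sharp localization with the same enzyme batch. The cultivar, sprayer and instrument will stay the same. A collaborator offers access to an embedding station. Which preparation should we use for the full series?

Stay with your frozen protocol. There is a real problem that makes people reach for paraffin: fresh-frozen soybean nodules give no identifiable N-glycans, whereas formalin-fixed, paraffin-embedded nodules give dozens. Someone taking a metabolite cryosectioning routine into plant glycan work for the first time could lose a whole harvest that way. I would tell that person to begin with fixed, embedded tissue, dry the slides directly after acidic retrieval with no water exchange, and use PNGase H+.

But laboratories disagree in what they get, and one plant tissue is an uncertain guide to another, so everyone should check with matched sections. Your question already supplies that check. Both preparations perform well on your nodules, in your lab, with the enzyme batch held constant. You also cover both things that matter, the number of glycans and their location. Embedding would add days of handling with no demonstrated gain.

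For the series, I would proceed as follows.

1. Harvest and freeze the watered and droughted nodules exactly as you do for the matched sections.
2. Cut at your established thickness and mount on your usual slides, with both treatments on each slide where they fit.
3. Keep your existing drying, washing and other pretreatment steps. Don't splice in parts of a paraffin procedure, since your evidence applies to the protocol as it stands.
4. Spray PNGase H+ and incubate at your established settings, using one batch throughout if you can.
5. Apply matrix and image as usual, mixing the order of the treatments across sessions.
6. Confirm during routine quality control that the glycan signals lie on the tissue and follow its anatomy, then compare the treatments.

Save another matched comparison for when you change organ or species. For this drought series, decline the embedding station and book the cryostat.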